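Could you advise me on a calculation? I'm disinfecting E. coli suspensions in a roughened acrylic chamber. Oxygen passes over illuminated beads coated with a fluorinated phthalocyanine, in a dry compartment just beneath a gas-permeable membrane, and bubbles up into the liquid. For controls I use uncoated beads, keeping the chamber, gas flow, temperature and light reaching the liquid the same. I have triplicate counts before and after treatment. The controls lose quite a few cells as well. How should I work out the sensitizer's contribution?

Subtract your control as usual. That would be risky if the beads sat in the suspension, because a fluorinated coating can nearly eliminate adhesion to bare plastic, leaving you subtracting a loss that the treated runs lack. Your beads stay dry, so the bacteria touch the same chamber and membrane in both groups.

Calculate L = log10(initial count / final count) for each run. Report mean L(coated beads) − mean L(uncoated beads) with its uncertainty, assuming independent losses, and give the control loss alongside it.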